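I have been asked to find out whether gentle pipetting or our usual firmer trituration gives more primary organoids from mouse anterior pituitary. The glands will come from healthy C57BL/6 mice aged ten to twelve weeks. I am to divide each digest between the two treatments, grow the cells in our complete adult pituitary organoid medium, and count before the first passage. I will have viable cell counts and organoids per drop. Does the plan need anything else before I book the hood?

Since yield is my readout, I should consider whether the medium could favor one arm. I know it can in an age comparison. Anterior pituitary cells from seven-day-old mice make fewer primary organoids in complete medium than in a reduced one built around RSPO1, EGF, SB202190 and cholera toxin. If I were comparing pups with adults, I would grow each in both.

My donors, though, are all healthy adults, and their primary yield does not detectably change between those recipes. Both arms even come from the same digest. A second medium would double the wells without helping me choose a pipetting method.

So the work goes as follows.

1. I will make at least three independent digests and halve each before trituration, so that differences between animals affect both treatments equally.

2. I will fix the tip type and number of strokes for each treatment, then record total cells and viability.

3. I will seed 10,000 viable cells per 30 µl drop of 70% Matrigel, with 10 µM Y-27632 at seeding, and feed everything from one batch of complete medium.

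4. I will code the wells and count organoids at least 100 µm across on the same culture day, before passaging.

5. I will average the drops within each half digest and calculate organoids per viable cell seeded. Multiplying by viable cells recovered will give total expected yield, which matters if gentle handling releases fewer cells.

6. I will compare treatments within each digest and judge the difference against its scatter across digests.

I am booking the hood and using complete medium as planned.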